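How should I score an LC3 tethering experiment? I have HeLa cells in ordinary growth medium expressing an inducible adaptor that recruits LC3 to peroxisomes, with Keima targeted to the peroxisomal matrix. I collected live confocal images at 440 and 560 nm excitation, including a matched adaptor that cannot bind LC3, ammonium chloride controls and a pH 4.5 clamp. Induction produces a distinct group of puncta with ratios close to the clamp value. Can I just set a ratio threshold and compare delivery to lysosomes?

Yes, a threshold suits this experiment.

The time to distrust one is when a tether forces lipid droplets into lysosomes. That cargo can weaken acidification, leaving delivered material below the cutoff, and it can prompt lysosomes to expel their contents. You would then need to measure detection inside LAMP1-enclosed compartments and check for secretion. Your cargo is peroxisomes, which bring no comparable mass of neutral lipid, and induced pexophagy is not known to cause that export. Your puncta also reach nearly the fully acidic ratio unaided. Go ahead with the standard analysis.

1. Subtract background from each excitation channel and exclude saturated pixels. Confirm that all samples were acquired with the same settings.
2. Add the two channels and segment on the sum, so that neutral and acidic objects both get picked up.
3. Calculate R = I560/I440 for every object.
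4. Take the 99th percentile of R in the ammonium chloride samples as your cutoff. Check that it lies below the acidic group, and keep it fixed for all conditions.
5. For each cell, divide the Keima area above the cutoff by the total Keima area. Area is more useful than counts here, because one lysosome can contain several peroxisomes.
6. Average the cells within each independent experiment, and compare the active adaptor with the nonbinding one at similar expression. Use the experiments as your replicates.
7. Report the difference with a confidence interval, and show the ratio distributions with the cutoff marked.

You can read an increase in the acidic fraction as increased delivery of peroxisomes to lysosomes. Compare samples at the same time after induction, since Keima resists lysosomal proteases and accumulates there. The images and controls you already have are enough for this analysis.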